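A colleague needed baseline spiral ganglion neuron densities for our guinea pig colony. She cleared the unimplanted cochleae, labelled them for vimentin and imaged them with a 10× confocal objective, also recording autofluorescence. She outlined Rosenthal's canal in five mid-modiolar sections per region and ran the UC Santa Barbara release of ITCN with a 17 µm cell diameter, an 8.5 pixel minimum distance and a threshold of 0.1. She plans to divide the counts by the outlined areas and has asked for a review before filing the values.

Her plan is sound, and the counts should be used as they stand.

ITCN counts become inflated when the plug-in runs at threshold 0.0, probably because faint intensity peaks pass as cells. The release on the official ImageJ website reportedly has no threshold field and always runs that way, finding roughly 1.6 times as many neurons as a person would. She used the Santa Barbara release at 0.1, which gives counts close to manual ones in this kind of preparation. Multiplying by 0.63, the correction for counts made at 0.0, would wrongly remove over a third of her neurons.

She can finish in the ordinary way.

1. She should confirm that the cell width and minimum distance suit her pixel size, and that the outlined areas are exported in µm².
2. She should have someone who has not seen the automated results count a subset of the same outlines by hand, covering every turn. The manual total divided by the automated total should be near 1. This routine check is worthwhile because the settings have had only limited testing. If she later compares regions, she should work out that ratio for each turn.
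3. She should calculate neurons per 10,000 µm² as 10,000 × count / area in µm², then average the sections for each region and cochlea.
4. She should compare the mean with the roughly 20 neurons per 10,000 µm² expected for unimplanted guinea pigs. A mean above 30 would be a reason to look again at the saved settings.
5. She should file the values with the plug-in's source, the threshold and a statement that no version correction was applied.

Nothing in her account calls for a recount.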